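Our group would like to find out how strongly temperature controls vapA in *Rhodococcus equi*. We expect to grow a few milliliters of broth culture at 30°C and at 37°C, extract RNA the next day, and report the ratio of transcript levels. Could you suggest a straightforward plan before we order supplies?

A quick run in whatever tubes are handy could report a threefold response when the real temperature effect is about 200-fold. Some disposable plastics switch vapA on at 30°C, and strongly inducing polypropylene multiplies the baseline mRNA by about 70.

Grow your 30°C starter and both experimental groups in glass. Before trusting any plastic lot, compare at least three of its tubes with three glass tubes at 30°C for 18 hours, using one inoculum and a 37°C glass control, and require matching baselines. Put glass culture tubes on your order.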